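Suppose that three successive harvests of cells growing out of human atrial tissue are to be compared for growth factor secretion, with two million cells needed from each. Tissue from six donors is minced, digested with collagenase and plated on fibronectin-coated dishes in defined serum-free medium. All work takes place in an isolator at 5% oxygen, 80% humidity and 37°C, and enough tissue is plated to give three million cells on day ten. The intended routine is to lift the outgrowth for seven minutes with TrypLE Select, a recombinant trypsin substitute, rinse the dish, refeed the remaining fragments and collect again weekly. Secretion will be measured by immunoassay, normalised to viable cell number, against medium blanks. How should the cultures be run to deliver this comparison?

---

Three million cells on day ten gives a comfortable first harvest, but later yields need only fall by a third to miss the target. What matters, then, is whether the fragments can repopulate the dish in seven days, twice.

Five percent oxygen is close to tissue levels and constant across harvests, so I see no problem there. At 80% humidity, evaporation is about four times that at 95%, but lidded dishes and ordinary medium changes should contain it, and it applies equally to every round. Leftover enzyme could matter without serum to inhibit it, although TrypLE is adequately stopped by dilution and the dish is being rinsed.

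Rinsing cannot undo what the enzyme has already done to the surface, however. TrypLE cuts after lysine and arginine, and fibronectin is readily cleaved in this way. Seven minutes that release the cells will probably also damage the coating on which they migrated out. In serum-containing culture this goes unnoticed, because every feed supplies fibronectin and vitronectin that adsorb to the plastic. A defined serum-free medium usually offers no such replacement. The cells can deposit some matrix themselves, but that is also exposed to enzyme at each harvest, and loosened fragments need to reattach before outgrowth resumes.

So the first harvest would grow on intact fibronectin, and the next two on an increasingly depleted surface. That risks too few cells, and it could also select different cells or alter their secretion through changed adhesion. Normalising to viable cell number and subtracting medium blanks would not separate this from a true effect of harvest order.

I would move the remaining fragments to freshly fibronectin-coated dishes after each harvest, letting them attach in a shallow layer of medium before feeding fully, and keep the rest of the routine. I am fairly confident that the coating will suffer otherwise, though less certain how far yields would drop. Fresh surfaces give all three harvests comparable conditions and the best chance of reaching two million cells.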